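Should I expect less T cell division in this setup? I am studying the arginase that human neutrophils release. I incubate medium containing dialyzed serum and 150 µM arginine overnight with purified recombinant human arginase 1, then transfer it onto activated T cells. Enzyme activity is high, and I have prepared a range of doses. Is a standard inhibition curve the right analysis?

Go ahead and plot proliferation against enzyme dose, normalized to activated cells in untreated medium. Expect it to fall wherever arginine is sufficiently depleted, which you can confirm by measuring what remains. Predicting inhibition goes wrong when living neutrophils condition medium for a day or less, because they quickly release a stimulant that arginase takes two to three days to overcome. You used purified enzyme, so there were no neutrophils to supply that stimulant. Your overnight incubation gives no reason to expect a boost, and the standard curve is appropriate.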